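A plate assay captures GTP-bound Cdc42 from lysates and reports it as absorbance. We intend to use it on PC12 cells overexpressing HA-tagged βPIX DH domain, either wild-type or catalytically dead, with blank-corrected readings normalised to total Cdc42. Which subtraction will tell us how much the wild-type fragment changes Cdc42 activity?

Each reading is baseline B plus a fragment's effect: W = B + w for wild-type and D = B + d for dead. Thus W − D = w − d, which equals w only if d is zero.

Yet dead βPIX DH elevates Cdc42-GTP in PC12 cells, probably by relieving myosin II's inhibition of native exchange factors. Labs' findings differ, so measure B yourself in tag-only cells transfected and harvested alongside. Before calling the mutant inert, also compare native βPIX–myosin association against those cells. Then calculate d = D − B and w = W − B.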